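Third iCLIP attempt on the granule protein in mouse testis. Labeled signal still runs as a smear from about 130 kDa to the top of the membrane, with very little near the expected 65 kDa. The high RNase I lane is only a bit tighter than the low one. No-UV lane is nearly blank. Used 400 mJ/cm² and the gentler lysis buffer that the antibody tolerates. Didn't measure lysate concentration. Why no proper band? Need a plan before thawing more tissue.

My best bet is incomplete RNase digestion in a concentrated lysate, with granules shielding the RNA. The blank no-UV lane says the signal depends on crosslinking, but high RNase should collapse it to just above 65 kDa. Testis is rich in RNA, so an unmeasured lysate can easily overwhelm the usual dose.

Next likeliest is that the gentle buffer brings down other granule proteins with their own crosslinked RNA, especially as the smear starts at twice the expected size. That needs harsher lysis or washes. Excess UV comes a distant third, since 400 mJ/cm² is reasonable for tissue.

Before thawing anything, probe an existing membrane or leftover IP for your protein. Most of it should be uncrosslinked and run at 65 kDa. If it sits high, suspect aggregation and use fresh reducing LDS buffer at 70°C for 10 minutes. If it's absent, fix the IP or extraction first.

Then run a pilot from one piece of tissue. Sonicate, treat with Turbo DNase and measure the protein. Keep half in your gentle buffer. Bring the other half to 1% SDS, heat at 65°C for five minutes, and dilute tenfold in buffer with 1% NP-40, so the antibody only meets 0.1% SDS. Match both at about 1 mg/mL and digest 1 mL aliquots with roughly 2, 20 and 200 U of RNase I (Ambion units, as suppliers differ) for three minutes at 37°C. Clear, IP, and wash twice with 1 M NaCl if the antibody holds. Blot the pellets too, since granules can be lost in the spin.

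If more RNase gives a band near 70 kDa in both halves, it was digestion. If only the denatured half resolves, it was granule shielding or partners. For libraries, choose the dose giving a smear about 20 to 60 kDa above the band. If the antibody fails in diluted SDS, keep the gentle lysis and add a second digestion on the beads.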